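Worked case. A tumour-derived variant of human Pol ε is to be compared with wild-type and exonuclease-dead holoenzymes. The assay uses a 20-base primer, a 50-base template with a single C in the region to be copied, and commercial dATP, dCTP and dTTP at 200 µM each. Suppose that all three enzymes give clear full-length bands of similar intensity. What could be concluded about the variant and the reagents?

Begin with how narrow the test is: every enzyme faces the same single obstacle. Controls with and without a repair function diverge only if that function acts on the error made there. When it does not, they agree even though every reagent is sound.

The obstacle in this case is C, which wild-type Pol ε can bypass about as often as exonuclease-dead enzyme. It predominantly inserts A, and that mispair may elude proofreading. Equal bands would thus establish neither a harmless variant, nor an inactive wild-type exonuclease, nor contamination with dGTP. Because evidence from different laboratories conflicts, the explanation should be confirmed locally.

To assess the reagents, test excision of a mismatched primer without dNTPs, repeat with independent nucleotide and template batches, and sequence the extended strand. G opposite C suggests stray dGTP or template carryover. A supports misincorporation, although a deaminated template would also give it.

To assess the variant, move to templates containing a single A, G or T, each without its complementary nucleotide. Use activity-matched enzymes, 200 µM of the remaining dNTPs and a several-hundredfold excess of primer-template. Sample every minute for four minutes at 37 °C, and calculate 100 × full-length / (full-length + stalled). Interpret the variant only where wild type falls clearly below the exonuclease-dead control.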